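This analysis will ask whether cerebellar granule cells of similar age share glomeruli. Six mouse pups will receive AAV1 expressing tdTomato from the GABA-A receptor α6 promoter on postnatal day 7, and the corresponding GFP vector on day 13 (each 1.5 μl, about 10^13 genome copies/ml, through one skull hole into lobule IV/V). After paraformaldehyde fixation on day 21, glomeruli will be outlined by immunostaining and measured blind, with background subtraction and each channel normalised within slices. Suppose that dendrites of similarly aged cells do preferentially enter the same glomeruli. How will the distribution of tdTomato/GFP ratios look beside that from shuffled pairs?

The measured distribution will be broader than the shuffled one, with more strongly tdTomato-dominated glomeruli in one tail and more strongly GFP-dominated glomeruli in the other. On a log scale, both should be centred near zero after normalisation, and the measured cumulative curve will rise less steeply. Two separate peaks are not required.

The two injections preferentially label earlier and later cohorts of granule cells. Each glomerulus collects dendrites from many cells, so indiscriminate mixing would give most glomeruli a fairly balanced share of the two colours. If cells of similar age converge, a glomerulus rich in one colour will tend to be poor in the other. Shuffling the red and green values among glomeruli within a slice keeps each channel's intensities but breaks that pairing, pulling the ratios towards the middle.

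The first injection could conceivably reduce expression from the second, since both use the same capsid and promoter. However, six days allows only a limited antibody response in such young pups, and the second dose is large and delivered directly into the tissue. More importantly, a general reduction in GFP brightness is removed by normalisation, and any shortage of green cells is inherited by the shuffled pairs. Competition within a cell would make that cell more purely red, but would not determine which other cells share its glomeruli. To mimic the result, interference would have to suppress GFP selectively in the separate cells supplying red-rich glomeruli, which is implausible when their cell bodies are intermingled with those supplying neighbouring glomeruli.

We will therefore compare the spread of log ratios with that from repeated within-slice shuffles, and summarise the difference for each pup, treating the six animals as the replicates. A consistently wider measured distribution will be read as support for preferential sharing of glomeruli by granule cells of similar age.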